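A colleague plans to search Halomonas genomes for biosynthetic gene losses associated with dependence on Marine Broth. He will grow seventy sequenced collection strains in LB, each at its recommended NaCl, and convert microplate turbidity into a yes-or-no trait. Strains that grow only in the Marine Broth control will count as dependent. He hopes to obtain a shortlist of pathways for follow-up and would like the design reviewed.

A negative turbidity score arises whenever the conditions prevent growth, and too little NaCl produces the same clear well as a missing nutrient. In LB at recommended NaCl, expect about a fifth of Halomonas to score negative, predominantly strains listed at or below 5%. Some three quarters of those low-salt negatives turn positive at 8% NaCl with no supplement. His dependent group would therefore contain many strains that LB can feed perfectly well, and he would be seeking genes for a requirement they do not have.

He should generate the trait by starting in LB with 80 g total NaCl per litre and falling back to 20 g. Frozen inocula need up to 14 days, and positives should be confirmed by subculture. Remaining negatives should be retested with washed, growing cells in Marine Broth and in LB at recommended, 2% and 8% NaCl.

Only about one strain in twenty is likely to fail both main recipes. He should postpone the genome search until this scoring is done, and call something a requirement only when adding it restores growth.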